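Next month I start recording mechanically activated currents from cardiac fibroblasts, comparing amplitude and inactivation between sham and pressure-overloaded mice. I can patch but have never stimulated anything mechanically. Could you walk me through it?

Use whole-cell recording with a piezo-driven glass probe for amplitude and threshold, and add cell-attached pressure clamp for inactivation. Practise first on Neuro2a or PIEZO1-transfected cells.

1. Plate fibroblasts sparsely and record at a fixed time, ideally within 24 to 48 hours, since culture on glass activates them and can erase the group difference.
2. Fire-polish a sealed probe to 3 to 4 µm, mount it at 60 to 80 degrees, and check its travel under the microscope.
3. Use a standard saline bath and caesium-based internal, hold at −80 mV, and compensate series resistance.
4. Aim near the nucleus, away from your pipette, and define zero as the first visible dimple.
5. Advance at about 1 µm/ms, hold for 200 to 300 ms, and add 0.5 µm every 10 seconds. Stop if the leak fails to recover.
6. Measure threshold, peak current, decay tau and the fraction remaining at the end, comparing matched depths.
7. For pressure clamp, use a high-potassium bath, hold at −60 mV and apply 500 ms steps from 0 to −80 mmHg, 10 seconds apart. Compare peak with end-of-step current near saturation.

Poking can hide slowed PIEZO1 inactivation, probably because the cell relaxes under the probe and channels close as force fades. This may not hold in your fibroblasts, so compare both methods even if the poke taus match.

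Report capacitance and current density too, because activated fibroblasts are larger, and count nonresponders. Record blind, aiming for about ten cells from each of five or six mice per group, with mouse as the statistical unit. Piezo1 knockdown will test the current's identity.

If the cells are too flat to poke without hitting glass, use pressure clamp for amplitude too.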